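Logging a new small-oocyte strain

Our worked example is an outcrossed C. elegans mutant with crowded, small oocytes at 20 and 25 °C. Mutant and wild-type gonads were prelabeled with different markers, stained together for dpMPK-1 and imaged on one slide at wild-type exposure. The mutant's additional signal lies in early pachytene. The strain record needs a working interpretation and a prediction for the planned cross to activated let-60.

1. Note where the extra signal lies, and log this strain as a likely increase in MPK-1 signaling. Bright staining misleads when it is confined to the loop and the oocytes are normal, as with rskn-1 loss, which suppresses activated Ras and enhances weak mpk-1. Here it lies in early pachytene, where precocious activation is thought to speed meiotic progression and produce Ras-type small oocytes. Staining and morphology agree, so the ordinary reading applies.

2. Use the images already in hand. The genotypes shared antibody, slide and exposure, so the comparison is fair. Enter values for early pachytene, midpachytene, the loop and proximal oocytes, which lets later users compare strains region by region.

3. Attach the oocyte measurements. Small oocytes can occur with normal dpMPK-1, as in ooc-5 mutants, so the record should show that this strain has both the size change and the matching activation.

4. Predict enhancement of activated let-60, and set up the cross as planned. Both mutations appear to push the same region in the same direction. State only that direction, because staining does not supply an effect size.

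5. Set up the routine companion cross to weak mpk-1. Expect its large oocytes to move toward normal size, as they should if the new mutation raises output.

6. Score wild type, singles and doubles at matched ages at 20 and 25 °C. The sensitizing alleles respond to temperature, so each double needs controls grown beside it. Use the let-60 single as the reference for increased signaling, since labs disagree about the germline effect of losing lip-1.

7. Complete the record with the cross results and the standard HTP-1 phosphorylation check, which documents activity on a substrate. Name oocyte growth as the output scored, so that readers know what the entry covers.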